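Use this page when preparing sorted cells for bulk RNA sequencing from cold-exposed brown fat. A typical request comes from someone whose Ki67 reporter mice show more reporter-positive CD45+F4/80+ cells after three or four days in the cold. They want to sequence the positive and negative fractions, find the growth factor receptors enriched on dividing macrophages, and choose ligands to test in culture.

F4/80 is the only marker defining macrophages in this sort, and cold brown fat contains monocyte-derived dendritic cells that share it. If they dominate the reporter-positive tube, the receptor list will mostly reflect differences between cell types.

1. Run a pilot that excludes eosinophils and monocytes and separates CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells. Include CD11b and CD209a to recognise the monocyte-derived subset.

2. Back-gate reporter-positive events onto these populations. The expectation that most are dendritic rests on limited transcript data, so it needs checking in your mice.

3. Compare warm and cold animals after a two-hour EdU pulse, because the search assumes that cold increases division in true macrophages.

4. Sort positive and negative fractions within each identity, so that lineage differences cannot pass for growth signals. Check the libraries for Cd209a as a warning of carryover.

5. Select macrophage ligands only from the comparison within macrophages. If hardly any cycle, redirect the search, since pooling more mice under the broad gate would preserve the error.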